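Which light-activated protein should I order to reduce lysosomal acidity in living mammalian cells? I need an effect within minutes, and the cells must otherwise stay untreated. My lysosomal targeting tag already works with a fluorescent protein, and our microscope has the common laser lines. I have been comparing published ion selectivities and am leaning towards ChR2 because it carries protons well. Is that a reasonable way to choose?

**Accepted answer:** Picking a proton channel to drain the acid is the usual idea, but it overlooks V-ATPase. With that pump working, lysosomal ChR2 makes the lumen more acidic. You get the expected rise in pH only after blocking the pump, for example with bafilomycin.

For untreated cells, order lysosome-targeted NpHR3.0, which pumps chloride, and drive it at 594 nm. Follow lysosomal pHluorin under faint 488 nm light, expecting a brighter signal within about three minutes. These directions are established only in HEK293T, so test your line alongside an illuminated opsin-free control.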